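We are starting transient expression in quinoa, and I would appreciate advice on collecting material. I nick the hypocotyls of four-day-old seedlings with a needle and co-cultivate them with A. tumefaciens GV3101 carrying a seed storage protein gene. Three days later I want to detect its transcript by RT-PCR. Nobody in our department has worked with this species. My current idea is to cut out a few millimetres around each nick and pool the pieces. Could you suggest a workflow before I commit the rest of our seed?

Find out where your seedlings express before choosing what to cut out. A wound can improve transformation without being the place where the transgene is active. In young ice plant infected with EHA105, for instance, root tip removal helps, yet expression appears mainly in cotyledons. That pattern has limited support and may not carry over to quinoa or GV3101, so neither the nick nor the cotyledons are a safe assumption.

1. Infect a pilot batch with intron-containing GUS, matching your strain, promoter, seedling age and wounding. The intron prevents bacterial staining from misleading you.
2. Stain whole seedlings on your intended harvest day, alongside uninfected ones. Score cotyledons, hypocotyls and roots separately.
3. In the real experiment, collect only the organ that stains most reliably, then blot and freeze it immediately. Including the rest would probably dilute the transcript.
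4. Set seedlings per pool to target mass divided by that organ's mass per seedling, staying under column capacity.
5. Include a quinoa reference transcript plus no-RT and plasmid controls, and review the staining if only the reference amplifies.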